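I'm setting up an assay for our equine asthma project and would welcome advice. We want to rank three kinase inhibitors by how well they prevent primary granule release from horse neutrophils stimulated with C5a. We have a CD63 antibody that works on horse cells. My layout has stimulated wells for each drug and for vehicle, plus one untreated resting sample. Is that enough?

Add resting wells for every drug and vehicle, and measure released myeloperoxidase from each well you stain. Deleting certain kinases lowers resting CD63 in cultured mouse neutrophils. In those cells CD63 can also persist despite blocked myeloperoxidase release, though that comparison involves differing bacterial doses. Neither effect is established for your system.

Across three independent runs, subtract each treatment's baseline and divide its increase by the vehicle's. Rank by CD63 if both readouts agree. If they diverge beyond run-to-run variation, check elastase and rank by released cargo.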